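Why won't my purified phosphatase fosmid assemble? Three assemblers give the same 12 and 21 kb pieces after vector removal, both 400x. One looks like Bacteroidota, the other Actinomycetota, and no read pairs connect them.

My best bet is one circle containing two unrelated inserts separated by two vector copies. Assemblers collapse the identical backbones, and read pairs can't span them. Your 33 kb plus two roughly 8 kb backbones still fits lambda packaging.

Map the unfiltered reads and count vector-insert junctions. Four suggest this construct or two mixed clones, although those would both have unusually short inserts. Vector depth near 800x fits either. Two junctions suggest one chimeric insert, broken by a repeat, a coverage hole or filtering.

Restreak, confirm phosphatase activity and send a single-colony prep for whole-plasmid nanopore sequencing. Assemble with vector retained, require reads spanning each backbone into both inserts, and confirm by digest. Otherwise, try outward-facing long PCR from the contig ends and sequence the products for intervening vector.

Meanwhile, report linkage as unknown and assign taxonomy to each piece separately. Either could carry the phosphatase, so subclone the candidate to confirm activity.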